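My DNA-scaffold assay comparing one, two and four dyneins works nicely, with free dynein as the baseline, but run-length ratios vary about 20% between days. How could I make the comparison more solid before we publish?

The biggest gain will come from measuring the free dynein baseline in the same chamber as each scaffold, so that both experience the same microtubules, buffer and temperature. A 20% spread is not alarming, and some may simply be sampling: with 100 exponentially distributed runs per condition, a ratio already has about 14% standard error.

1. Bootstrap each day's ratio first. If the intervals explain the spread, you mainly need more events. About 400 runs per condition brings that error to 7%.

2. Label free dynein and scaffolds in different colours and image them together at low density. Make sure the reference motor cannot bind vacant scaffold sites, for example by omitting its DNA handle, and swap dyes once. If mixing is impractical, run every condition daily in randomized order.

3. Check occupancy for each assembly by gel shift or photobleaching steps. At 80% occupancy per site, only 41% of four-site scaffolds are full, so small changes in coupling can move your ratios. Suspect this if the four-motor construct varies most.

4. Use single-use motor aliquots, fresh ATP and oxygen scavenger, and a recorded temperature. Match the final salt, including carryover from stocks, because dynein run length is very sensitive to ionic strength.

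5. Treat runs ending at a microtubule tip or the end of the movie as censored, using Kaplan-Meier analysis with the same minimum run cutoff throughout. Otherwise, daily differences in microtubule length will selectively shorten your longest runs. Measure bleaching for each label too.

6. Calculate ratios within each day, then analyse their logarithms with day as the replicate. Aim for four or five days and at least two motor preparations, and plot each day's value with the overall confidence interval.

I'd also normalize to the one-dynein scaffold, which isolates motor number from the effect of attaching DNA. A large scaffold diffuses slowly and may let even a lone motor rebind unseen, lengthening its runs. That is uncertain for dynein, so report the one-dynein scaffold and free dynein side by side. If the ordering by motor number holds every day and the differences exceed the uncertainty, the remaining scatter is no obstacle to publishing.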